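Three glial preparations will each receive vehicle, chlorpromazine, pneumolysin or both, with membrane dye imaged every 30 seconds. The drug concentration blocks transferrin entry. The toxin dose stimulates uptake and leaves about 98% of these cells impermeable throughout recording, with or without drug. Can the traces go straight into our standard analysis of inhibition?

Comments: Whenever a blocker accompanies a harmful stimulus, the pair may do damage that neither does separately. At higher pneumolysin doses, chlorpromazine increases cytotoxicity and its inhibition disappears, making a sensitive route look insensitive.

For that to explain a result, the combination must actually add injury. Here permeabilization is about 2% either way, comfortably inside the working limit of roughly 5%. The comparison is between equally intact cells, so no dose reduction or further damage control is needed.

1. Divide each trace by its initial fluorescence.
2. Divide the toxin trace by the vehicle trace, and the combined trace by the drug-only trace.
3. Compare areas under the resulting curves within each preparation.
4. Report the drug's effect on stimulated uptake at this dose, treating preparations as the replicates.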